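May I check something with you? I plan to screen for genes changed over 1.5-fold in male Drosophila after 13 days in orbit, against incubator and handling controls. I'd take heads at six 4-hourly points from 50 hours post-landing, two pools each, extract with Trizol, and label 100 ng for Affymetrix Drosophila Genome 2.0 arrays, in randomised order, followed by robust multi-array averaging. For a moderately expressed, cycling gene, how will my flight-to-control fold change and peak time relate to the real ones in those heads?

The main thing to ask is whether fly heads behave like the largely mammalian material on which these methods were developed. Labelling relies on intact, polyadenylated RNA that enzymes can copy, and heads provide that. Eye pigment can carry through Trizol, but it would have to inhibit labelling differently between groups to distort your comparison, which is unlikely with matched flies and clean RNA. Insect 28S rRNA also splits on heating, so a mammalian integrity score may look poor even when the messenger RNA is fine. Your 100 ng is adequate for a kit designed for that input.

Robust multi-array averaging assumes that samples have similar overall expression distributions. A shift across much of the transcriptome would be partly normalised away. However, you are comparing the same tissue and sex, cycling genes are a minority with differing phases, and a wholesale shift two days after landing is unlikely. The probes were designed for this species, and their individual affinities largely cancel in a ratio.

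Background and cross-hybridisation do compress ratios. This is worst near the detection floor, whereas a moderately expressed gene sits in the most faithful part of the range. As a rough estimate, you might retain 70–90% of the log fold change, so a true 2-fold change would read about 1.6 to 1.9, and a true 1.5-fold change about 1.3 to 1.45. Compression preserves the order of the time points, so it should not move the peak.

You should therefore get fold changes in the right direction and modestly smaller than the real ones, making your cutoff somewhat conservative. Peak time should be essentially unbiased, with a precision of roughly two hours for a clear rhythm fitted across your six points. Compare fitted daily means and phases separately, since a phase shift alone produces differences at individual times. The plan is sound for measuring those heads at 50–70 hours after landing.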